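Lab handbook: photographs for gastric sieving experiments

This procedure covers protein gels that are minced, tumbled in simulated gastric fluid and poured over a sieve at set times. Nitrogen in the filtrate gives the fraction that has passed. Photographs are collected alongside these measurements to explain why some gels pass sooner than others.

1. Reserve an imaging tube for each time, because fresh mince cannot show clumping during digestion.
2. Pour it gently into a dish and photograph immediately, undiluted. Sticky gels, such as pH 3 whey, form clumps that sieves retain but dilution hides.
3. Measure pieces that move together on tilting as one object, using d = 2√(area/π), since they reach the mesh together. Report the area share exceeding the aperture.
4. Disperse and rephotograph last, because shrinking sizes suggest clumping. This comparison is unvalidated, so pilot it alongside a nonsticky gel.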